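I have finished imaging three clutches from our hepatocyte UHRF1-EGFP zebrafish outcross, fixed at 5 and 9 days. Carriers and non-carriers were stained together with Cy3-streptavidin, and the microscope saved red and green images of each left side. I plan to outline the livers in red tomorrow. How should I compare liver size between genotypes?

Outline carriers in green and non-carriers in red. UHRF1-overexpressing livers lose streptavidin staining by day 7 while sibling livers keep it, so red outlines would exaggerate shrinkage.

First trace your day 5 carriers independently in both colors and calculate d = ln(green area / red area). Proceed if the confidence interval for exp(mean d) stays near one relative to your expected effect and d is unrelated to size. Otherwise, use sections or an independent reporter in both genotypes. Agreement at day 9 is assumed, so verify a few livers anatomically.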